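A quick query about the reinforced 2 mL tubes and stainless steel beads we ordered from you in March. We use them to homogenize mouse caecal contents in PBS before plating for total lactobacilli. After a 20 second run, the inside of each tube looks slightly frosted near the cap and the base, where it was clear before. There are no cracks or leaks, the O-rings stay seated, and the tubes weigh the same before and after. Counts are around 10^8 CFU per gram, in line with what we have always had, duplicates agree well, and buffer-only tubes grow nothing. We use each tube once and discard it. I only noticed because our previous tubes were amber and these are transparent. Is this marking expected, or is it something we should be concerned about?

Yes, that marking is expected, and you can carry on as you are. Steel beads are much harder than the plastic, so they leave fine scuffs that scatter light and look like frosting. It shows near the cap and base because that is where the beads strike as they change direction. Your amber tubes probably marked in the same way, with the colour hiding it.

Your checks cover what matters. The tubes are staying sealed, the blanks show no contamination, and your usual counts and close duplicates give no sign that recovery has changed. There is no need to alter the run or repeat any samples.

Keep using each tube once, and if you ever increase the speed, run time or bead size, try a buffer-only tube first. Should you see a crack, bulge or leak, send us a photo with the lot number and your settings.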